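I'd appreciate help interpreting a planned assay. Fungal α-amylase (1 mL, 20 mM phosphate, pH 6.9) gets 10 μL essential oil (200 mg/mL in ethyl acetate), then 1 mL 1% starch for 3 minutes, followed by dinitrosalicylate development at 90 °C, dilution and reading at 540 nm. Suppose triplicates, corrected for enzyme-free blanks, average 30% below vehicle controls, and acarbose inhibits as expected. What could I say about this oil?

Let's start with what the enzyme sees. We add 2 mg of oil, giving about 2 mg/mL before the starch and 1 mg/mL during the reaction. Ethyl acetate goes from about 1% to 0.5%, well within its water solubility. It might affect the enzyme slightly, or consume some alkali during colour development, but our vehicle controls contain the same amount, so it should not create the difference.

Next we ask whether the oil could alter the reading without altering hydrolysis. At this loading some will probably be present as droplets, and some constituents may be coloured or reduce dinitrosalicylate. Those effects add absorbance, and enzyme-free blanks containing the oil subtract them. To mimic inhibition, the oil would have to suppress nearly a third of the colour produced by the sugar. We have roughly 13 µmol of terpene-sized molecules, most of them poor reductants, against roughly 40 µmol of dinitrosalicylate and hundreds of micromoles of alkali in a typical millilitre of reagent. Substantial reagent reduction is unlikely and would show up as a strongly coloured blank.

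Then we consider whether the endpoint reflects a rate. We supply 10 mg of starch for only three minutes, and a readable signal needs roughly a milligram of maltose equivalents. With ordinary enzyme loading we have substrate to spare, and the expected acarbose response shows that the assay registers inhibition. Any depletion would tend to understate the oil's effect.

So we can say that the oil inhibits this fungal α-amylase by about 30% at a nominal 1 mg/mL under these conditions. That is modest activity at a fairly high concentration. A dilution series would show whether it reaches an IC50. This single point does not identify the active constituent or mechanism, or establish inhibition of mammalian amylase.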